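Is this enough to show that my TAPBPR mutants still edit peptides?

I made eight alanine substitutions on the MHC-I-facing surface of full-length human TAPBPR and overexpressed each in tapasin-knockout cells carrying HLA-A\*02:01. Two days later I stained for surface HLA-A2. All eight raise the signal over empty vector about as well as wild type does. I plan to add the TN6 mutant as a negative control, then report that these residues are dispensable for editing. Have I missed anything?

Overexpressed TAPBPR with its own transmembrane domain and tail can restore surface HLA-A\*02:01 even when it cannot bind folded MHC-I. Expect your TN6 control to rescue roughly as well as wild type. The native protein stays mostly in the ER and Golgi, where it probably chaperones nascent molecules that it recognizes more permissively. Any of your eight mutants could therefore be a dead editor.

The essential fix is to change the anchor.

1. Fuse each luminal domain to the HLA-G transmembrane domain, replacing the native anchor and tail. This chimera reaches the cell surface, and its rescue is sensitive to TN6.
2. Before testing the alanine mutants, run wild type and TN6 in both formats alongside empty vector.
3. From the HLA-A2 fluorescence, calculate (mutant − vector)/(wild type − vector), using the wild type of the same format. TN6 should score high as a full-length protein and near zero as a chimera. If chimeric TN6 rescues, you cannot read the signal as editing.
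4. Score your eight chimeras, and measure total and surface TAPBPR for each. A low score alone does not prove inactivity, since expression or trafficking may be at fault.
5. Confirm your conclusions with purified ectodomains. Follow fluorescent peptide loading by polarization, starting with a moderately stable placeholder peptide that shows little spontaneous exchange. Fit a single exponential at each TAPBPR concentration and compare the slopes of apparent rate against concentration.

Keep your present data as a likely measure of intracellular chaperoning. Empty vector is the baseline there, and a mutation that disrupts the protein core is worth considering as the inactive control.

This behavior is known from overexpression in one cell line, and the chaperoning explanation is inferred, so step 2 matters in your own cells. Repeat it if you change allotype.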